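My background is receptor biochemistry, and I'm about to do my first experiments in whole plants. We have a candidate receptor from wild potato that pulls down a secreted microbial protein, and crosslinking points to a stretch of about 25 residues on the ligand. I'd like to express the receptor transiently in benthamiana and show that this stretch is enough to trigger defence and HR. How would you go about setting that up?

I'd express the receptor by agroinfiltration, then infiltrate the stretch as a synthetic peptide. Order it at 95% purity with a few flanking residues, since a crosslink may mark only part of the epitope, plus a scrambled control.

Use four- to five-week-old plants and a 35S-driven, C-terminally tagged receptor in Agrobacterium GV3101. Resuspend to an OD600 of 0.3 in 10 mM MES pH 5.6, 10 mM MgCl2 and 150 µM acetosyringone, rest for two hours, and infiltrate leaf undersides with a needleless syringe. Put receptor and empty vector on opposite halves, outlining the patches while wet.

For defence, cut discs at two days, float them overnight in water, and measure ROS with luminol and peroxidase, starting at 1 µM peptide. For HR, infiltrate 0.1, 1 and 10 µM at two days and score about a dozen leaves over the next five. Include the full protein, with flg22 as the positive control for ROS and INF1 for HR.

If neither ligand works, blot for the receptor and try it untagged. If only the full protein works, try a longer fragment, as folding may matter. ROS without HR is common with peptides, and the same stretch may still kill on a carrier. In that case, purify it from E. coli fused to His-tagged maltose-binding protein (MBP) and infiltrate it uncleaved, starting at 1 µM, beside identically purified MBP. Report any HR as the fusion's activity, since the stretch may need its carrier. You can also co-express the stretch behind a PR1a signal peptide for a sustained supply.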